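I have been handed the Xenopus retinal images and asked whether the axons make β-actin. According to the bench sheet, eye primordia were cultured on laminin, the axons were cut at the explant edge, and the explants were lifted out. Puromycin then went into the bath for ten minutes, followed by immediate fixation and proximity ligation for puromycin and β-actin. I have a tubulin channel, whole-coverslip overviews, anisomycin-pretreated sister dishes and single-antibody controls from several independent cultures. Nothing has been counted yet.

My first question is what could have supplied labelled protein during those ten minutes. With intact neurons, I would distrust bath labelling. Cell bodies make a great deal of protein, fast transport covers hundreds of micrometres in that time, and an inhibitor in the bath shuts down every source together. I would need puromycin confined to axons, a check that the somata stayed blank, and a soma-only pulse to measure crossover.

But these explants came out before the puromycin went in. Anything they had already exported was unlabelled, and they could send nothing afterwards. Bath labelling answers the question, so I can do the ordinary analysis.

1. I will code the filenames so that I count without knowing the treatment.
2. I will choose axons in the tubulin channel, excluding fragmented or beaded ones by the same rule in every dish. I will sample comparable stretches, measured back from the growth cone.
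3. I will make a tubulin mask and apply one spot-detection threshold to all conditions within each experiment. Density is the number of puncta inside the mask divided by its area.
4. I will inspect the single-antibody controls, which should be nearly empty. I will also look up how the β-actin antibody was validated, since those controls do not prove that it recognises the right protein.
5. For each culture, I will calculate mean density with puromycin minus mean density with anisomycin plus puromycin. That is the translation-dependent signal.
6. I will report those paired differences with a confidence interval, treating cultures as the replicates.

If the signal consistently exceeds background and the antibody is sound, I will write that isolated retinal axons synthesise β-actin. I will avoid calling individual dots translation sites, because puromycin-labelled chains leave the ribosome and can move before fixation. I have no reason to request a repeat in compartmented chambers, so I can start counting today.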